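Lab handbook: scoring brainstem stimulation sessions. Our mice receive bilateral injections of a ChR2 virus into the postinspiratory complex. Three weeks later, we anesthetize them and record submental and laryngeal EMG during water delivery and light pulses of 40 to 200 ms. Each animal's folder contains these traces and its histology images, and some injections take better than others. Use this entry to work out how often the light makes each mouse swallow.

1. Subtract submental peak time from laryngeal peak time. Swallows give positive values, but sparse, uneven expression can activate both muscles in reversed order.
2. Regress burst duration on pulse duration, and inspect burst endings. Swallows keep their length and outlast short pulses.
3. Score reversed, two-channel bursts that stay within the pulse and lengthen with it as "atypical mixed." Calling them swallows inflates swallow probability, while calling them laryngeal activation hides the abnormality.
4. Compare with each mouse's water swallows and blinded left and right cell counts, because evidence for this pattern is thin.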